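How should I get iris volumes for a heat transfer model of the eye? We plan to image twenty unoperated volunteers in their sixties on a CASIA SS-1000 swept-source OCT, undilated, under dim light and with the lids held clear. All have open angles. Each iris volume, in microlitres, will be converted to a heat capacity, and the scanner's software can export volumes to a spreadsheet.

Best answer: You need an absolute size for something that absorbs the light used to see it, and whose edges merge into its neighbours. Where a boundary gives little contrast, software can stop where the visible signal ends, short of where the object ends. A sharp picture doesn't rule that out.

Here, pigment probably hides the root and back of the iris, while the pupil margin is probably hard to separate from the lens. The exported volume will be too small, so your model iris would warm too quickly for a given heat input.

Even on clear scans, automatic outlines routinely leave out about 3-3.5 µL of iris, or 7-10%. Correct them before calculating anything. On every radial slice, extend the root to the ciliary body junction, then carry the outline to the pupil margin and the outer border of the posterior pigment epithelium. If your model includes the aqueous, also move the angle recess to its true apex and fix the anterior lens surface, although the chamber reads only about 1% high. Have a second reader check the outlines, recompute the volumes, and derive your heat capacities from those.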